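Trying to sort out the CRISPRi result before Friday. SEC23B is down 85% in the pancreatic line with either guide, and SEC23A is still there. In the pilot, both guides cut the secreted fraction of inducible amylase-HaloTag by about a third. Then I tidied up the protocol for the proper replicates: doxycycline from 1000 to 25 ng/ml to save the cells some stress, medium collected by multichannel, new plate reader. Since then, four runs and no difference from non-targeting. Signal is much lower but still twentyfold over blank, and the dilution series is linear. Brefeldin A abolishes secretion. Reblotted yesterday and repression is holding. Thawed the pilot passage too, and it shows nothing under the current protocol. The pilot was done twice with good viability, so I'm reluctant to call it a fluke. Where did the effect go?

My best bet is that the effect went with the doxycycline. At 1000 ng/ml you were probably making enough amylase to strain ER export, so losing SEC23B mattered. At 25 ng/ml, SEC23A and the remaining SEC23B can keep up. That fits the much lower signal, and your controls argue against lost repression, cell drift, leakage or the reader.

I'd test it in one experiment before Friday:

1. Induce non-targeting cells and both guides at 0, 25, 100, 300 and 1000 ng/ml in triplicate, using fresh doxycycline and the pilot's density and timing.
2. Add a second set at 1000 ng/ml and collect it the pilot way, keeping the multichannel for the rest. Read on both instruments if you can.
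3. Label a pulse of HaloTag cargo, wash, and collect matched medium and lysate. Include the pilot time point and an earlier one, say 30 to 60 minutes, since a late endpoint lets slow cells catch up.
4. Plot secreted fraction against total reporter, which also checks that the three lines induce equally. Save some lysate for BiP, or RNA for XBP1 splicing, and check viability.

If load is the explanation, the curves will overlap at low expression and separate as it rises. Run your replicates at the lowest dose that gives a clear gap, and report the whole titration, because a load-dependent need for SEC23B makes good sense in a secretory cell. A gap that appears only alongside strong ER stress in the controls would need more cautious interpretation.

If the effect returns only with the old collection method, look at timing and residual volume between wells. If it doesn't return at all, compare serum and HaloTag ligand lots with the pilot's. Partial SEC23A knockdown at 25 ng/ml is then a useful way to test compensation directly.

Keep the four negative runs, as they may well be the low-load end of your result.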